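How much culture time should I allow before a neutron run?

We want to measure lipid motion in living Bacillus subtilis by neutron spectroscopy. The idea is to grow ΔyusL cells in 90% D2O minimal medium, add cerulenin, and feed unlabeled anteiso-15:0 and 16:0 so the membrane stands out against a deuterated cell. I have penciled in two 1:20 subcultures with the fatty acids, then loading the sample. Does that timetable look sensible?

Let GC/MS and regrowth times at every passage set your harvest date, and make room for five to eight passages. Feeding does leave this strain with just your two fatty acids detectable, in place of its usual seven. But getting rid of the native chains and accustoming the cells to the supplied ones is reported to take that many rounds. Your two give a 400-fold dilution of the old material, which says nothing about whether the cells are growing reliably or still making a little lipid.

Here is the full sequence.

1. Make M9 with 2% unlabeled glucose and 5 mM L-tryptophan. At 37°C, take untreated cells through 0%, 50% and 90% D2O using 1:100 inocula. These transfers are additional to the five to eight.

2. Test your batch of cerulenin for a dose that prevents growth while allowing fatty acids to restore it. Start around 50 µg/mL and prepare it fresh.

3. Move the cells into 90% D2O medium with that dose, 10 g/L fatty-acid-free BSA and 8 mg/L of each fatty acid. Grow to OD600 0.8–1.0, dilute 1:20 and repeat. Expect slower growth than in untreated cells.

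4. Run a matching flask with the fatty acids omitted. If it grows, titrate fresh inhibitor and start over. If it stays clear, the drug is working, although synthesis too weak to sustain growth remains possible.

5. Choose the highest native chain content your scattering analysis can accept. Compare the unsupplied chains against it in the starter and each passage, and time each regrowth.

6. While those chains are too abundant or the timing is drifting, continue passaging and measuring. Check stubborn peaks against cell-free medium containing BSA.

Calculate your contrast from the composition of the final harvest, since the feed ratio will not give it to you. Move your start date back to fit eight passages, and load cells that meet both the composition limit and the steady-growth requirement.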